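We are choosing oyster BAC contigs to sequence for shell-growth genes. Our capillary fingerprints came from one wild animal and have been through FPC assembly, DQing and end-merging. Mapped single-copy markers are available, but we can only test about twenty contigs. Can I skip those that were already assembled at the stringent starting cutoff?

Keep them in contention. Strong band sharing can create false joins at the outset, and these usually survive DQing and stricter rebuilding. Rank contigs by questionable (Q) clones divided by total clones, starting above about 20% and discounting tiny contigs with one Q. Test your markers on several clones from each part. Let the markers decide: call a chimera when two linkage groups each anchor at least two clones. Evidence for this threshold is limited and varies between labs, so test some random low-Q contigs too and compare confirmation rates.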